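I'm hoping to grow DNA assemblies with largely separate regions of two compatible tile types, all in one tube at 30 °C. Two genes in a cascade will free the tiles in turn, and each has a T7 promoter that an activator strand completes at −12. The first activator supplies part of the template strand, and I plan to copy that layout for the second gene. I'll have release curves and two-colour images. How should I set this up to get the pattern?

Reverse the layout in the second gene, so that its template is whole and its activator completes the non-template strand. Copying the first gene gives mixed assemblies. A non-template nick slows transcription, roughly doubles the time the RNA takes to free tiles, and gives largely segregated assemblies.

Confirm the delay with your own transcript by comparing onset and half-time for both nicks, using one enzyme batch with intact-promoter and activator-free controls. Endpoints can conceal it. Keep the template nick in gene one, and put a non-template nick in gene two.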